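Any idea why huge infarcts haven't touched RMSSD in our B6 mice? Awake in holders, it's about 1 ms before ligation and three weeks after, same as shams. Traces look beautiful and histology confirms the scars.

Your measurement is probably sitting at its floor. Restrained B6 mice can have so little variability that even a huge infarct has almost nothing left to reduce. There are three causes worth checking, likeliest first.

- Strain and holder stress together have probably left little vagal tone, and a tense, motionless mouse gives beautiful traces. Look at your heart rates, since a steady 700 or so beats per minute would fit, compared with roughly 500 to 600 at rest. Try habituating daily for five to seven days, use tunnel handling and a darkened holder, and allow 15 to 20 minutes to settle. Keep the surroundings near 30°C without overheating the animal, because cold also drives the rate up.
- Processing may be removing real variability. If heart rates look relaxed, rerun a few baseline files with interval smoothing and ectopic rejection off, checking the beats by eye. If RMSSD jumps because normal sinus beats were being excluded, loosen the limits, but still remove true ectopics, which inflate RMSSD after infarction.
- Timing may be too coarse. At 1 kHz, rounding of R peak times alone produces about 0.7 ms of RMSSD, which could be much of your signal. Sample at 4 kHz or interpolate the peaks, and check that exported intervals aren't rounded to whole milliseconds.

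After checking the files, the quickest test is to habituate three or four shams and record before and 10 to 15 minutes after atropine (1 mg/kg intraperitoneally), with saline on another day. You want a baseline of several milliseconds that collapses with atropine as heart rate rises. A fall alone isn't enough, as even low baselines can drop. If you get both, rerecord both groups at a fixed time of day, since the comparison with shams is still valid without usable baselines.

If RMSSD stays near 1 ms, consider B6 × 129 F1 hybrids such as B6129SF1/J, which can start about three times higher, leaving room for a fall. This doesn't hold in every lab, so compare a few unoperated hybrids with B6 in your holders first. Budget for losing about half after infarction, as the 129 background is prone to ventricular rupture. Home-cage telemetry is another option, allowing 10 to 14 days after implantation, though B6 mice may still show no change. For now, these data can't tell you whether the infarcts changed vagal tone.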